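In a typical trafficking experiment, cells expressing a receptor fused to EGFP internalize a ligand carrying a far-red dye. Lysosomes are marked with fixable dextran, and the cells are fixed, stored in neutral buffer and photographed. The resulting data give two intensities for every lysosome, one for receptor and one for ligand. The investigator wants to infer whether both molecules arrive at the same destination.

Background-subtracted green is proportional to N × f, where N counts intact tags and f ≈ 1/(1 + 10^(6 − pH)). At pH 5, f is about 0.09; at 7.4, about 0.96. Darkness therefore implies few tags only when f is high.

Fixation and neutral storage do not guarantee that, so open the membranes: apply 0.25 mg/mL saponin in neutral PBS at room temperature for 20 minutes. Compare dextran-positive compartments with untreated duplicates under identical, neutral imaging conditions before inferring recycling or degradation.

Saponin cannot increase N, so brightening reveals previously masked tags. Residual acidity remains the presumed, unverified cause.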